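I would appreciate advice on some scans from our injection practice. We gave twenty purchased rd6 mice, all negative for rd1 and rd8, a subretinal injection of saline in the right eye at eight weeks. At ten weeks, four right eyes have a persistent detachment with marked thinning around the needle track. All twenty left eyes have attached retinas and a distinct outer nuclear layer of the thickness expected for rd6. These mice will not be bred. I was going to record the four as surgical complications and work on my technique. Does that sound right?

Yes, record them as surgical complications. Detachment in a subset of purchased rd6 mice can have an inherited cause, namely *Pde6b* rd10, which sits in exon 13 and escapes the rd1 assay. That is a concern when untouched retinas are severely thinned or detached at a young age. But homozygous rd10 affects both eyes and removes the visible outer nuclear layer by about six weeks. Your four mice still have that layer in their left eyes at ten weeks, so it cannot be the explanation. With no breeding planned, silent carriers would not change your decision either.

Go ahead with an ordinary review of the procedure.

1. Examine the full OCT volume of each damaged eye. Map the detachment against the entry site and the original bleb, and look for a retinal hole, hemorrhage or lens injury.
2. Measure outer nuclear layer thickness inside and outside the injected area, and at matching positions in the left eye. The fellow eye shows how much thinning is due to rd6 itself.
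3. Go through your procedure notes for volume, delivery speed, needle condition, reflux and order of surgery. See whether the four cases share a session or came early in your practice.
4. Ask an experienced operator to watch your approach angle and depth. Use an undamaged needle, steady the hand or injector, and deliver the protocol volume slowly.
5. In the next session, image immediately after injection to document the bleb, then again at one and two weeks to confirm that it has resolved. Refer any eye showing inflammation or signs of pain to the veterinary staff.
6. Before moving to treatment experiments, write down what counts as a failed injection. Apply that definition without knowledge of treatment group, and report failures for each group.

Keep all twenty injections in your training log, with these four marked as procedure-related detachments.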